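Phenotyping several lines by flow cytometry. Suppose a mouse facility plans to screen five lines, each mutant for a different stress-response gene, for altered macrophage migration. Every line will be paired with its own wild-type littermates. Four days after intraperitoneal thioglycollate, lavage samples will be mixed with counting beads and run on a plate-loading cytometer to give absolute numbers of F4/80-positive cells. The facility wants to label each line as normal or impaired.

A quick reading of those numbers could label an impaired line normal. Beads improve the count, but it still measures how many cells are present at one moment. In HO-1+/− mice on C57BL/6J, that number is comparable to wild type on day 4, although the macrophages migrate less in transwells, both unstimulated and toward MCP-1 or VEGF. How often other mutations are hidden in this way is unsettled, so the following procedure is the starting point for new lines, with the transwell as a direct check.

1. Inject 1 mL of 4% thioglycollate intraperitoneally.
2. On day 4, divide each genotype into two groups. Give one 1.25 µg LPS in 250 µL and the other PBS alone, by the same route.
3. Lavage four hours later and obtain the F4/80-positive total for each mouse.
4. Calculate each genotype's fall as its mean PBS count minus its mean LPS count. Estimate the difference between the two falls, with a confidence interval. A significant fall in only one genotype does not establish that they differ.
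5. Run a transwell for every line, whatever its counts. Use adherence-purified day-4 macrophages from mice given no LPS; cells elicited with 3 mL of 3% thioglycollate work. Put 100,000 live cells in serum-free medium with 0.5% BSA above 5 µm pores, with or without 10 ng/mL MCP-1 below. Count the underside after 18 hours.

The challenge is included because it exposes a difference that the plain count misses: wild-type counts fall substantially, whereas HO-1+/− counts show no clear fall. Slow emigration is the likely reason, but a weaker LPS response, with less adhesion or cell death, could also account for it. The transwell tests motility without involving LPS.

Report "no defect detected" only for lines that closely match their littermates in both the fall and the transwell.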